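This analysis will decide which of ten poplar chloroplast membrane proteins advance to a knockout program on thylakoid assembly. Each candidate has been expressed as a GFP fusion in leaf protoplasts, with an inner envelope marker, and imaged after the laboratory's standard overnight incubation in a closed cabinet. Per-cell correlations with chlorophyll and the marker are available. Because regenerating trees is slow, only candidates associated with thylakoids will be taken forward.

Each correlation records how far a protein traveled during incubation. In darkness, imported thylakoid proteins can remain stromal, so filtering the existing scores could discard good targets. Since this is untested for our candidates, we will compare conditions directly.

Fresh transfections will be divided between growth light and darkness for 12 hours at 22 °C, coinciding with the donor plants' day. Candidates reaching roughly 0.7 with chlorophyll in light will advance, however low their dark scores, provided a soluble stromal control remains distinct from chlorophyll.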